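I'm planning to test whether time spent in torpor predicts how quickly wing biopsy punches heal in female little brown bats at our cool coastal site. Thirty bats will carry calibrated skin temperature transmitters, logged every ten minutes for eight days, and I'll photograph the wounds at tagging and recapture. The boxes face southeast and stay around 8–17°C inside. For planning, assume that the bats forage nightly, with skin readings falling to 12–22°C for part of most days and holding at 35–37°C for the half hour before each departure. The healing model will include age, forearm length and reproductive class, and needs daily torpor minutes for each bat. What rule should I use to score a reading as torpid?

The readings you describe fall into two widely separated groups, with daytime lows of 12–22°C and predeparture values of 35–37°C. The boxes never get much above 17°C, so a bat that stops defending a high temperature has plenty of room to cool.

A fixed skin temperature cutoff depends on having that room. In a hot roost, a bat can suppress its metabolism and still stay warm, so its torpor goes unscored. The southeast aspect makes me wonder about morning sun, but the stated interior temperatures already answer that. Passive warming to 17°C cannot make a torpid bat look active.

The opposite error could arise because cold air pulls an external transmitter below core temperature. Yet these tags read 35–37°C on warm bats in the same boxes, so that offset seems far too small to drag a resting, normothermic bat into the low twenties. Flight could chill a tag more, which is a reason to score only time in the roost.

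What, then, should count as normal for each bat? Her temperature before departure is the natural reference, provided she is really warm at that time. A tag that still read cold as she left would drag the threshold down and hide torpor. Here every departure follows half an hour at 35–37°C, which supplies about three warm readings a night from her own tag in her own roost.

She may rest a little cooler than she is just before flight, so the threshold needs a margin. About three degrees is customary, although skin readings alone cannot establish exactly where metabolism drops. Going much lower would trim both ends of every deep bout and omit shallow ones altogether. If reproductive classes differ in torpor depth, that loss would enter your healing model unevenly.

I would average each bat's readings from the half hour before her departures and subtract 3°C, giving cutoffs of about 32–34°C. Score roost readings as torpid when at least two in succession fall below her cutoff, and total them at ten minutes each per day. My one check would be to plot the cutoff over each trace, looking for shed tags or ordinary rest scored as torpor. With such dependable warm plateaus, I am confident in this rule.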